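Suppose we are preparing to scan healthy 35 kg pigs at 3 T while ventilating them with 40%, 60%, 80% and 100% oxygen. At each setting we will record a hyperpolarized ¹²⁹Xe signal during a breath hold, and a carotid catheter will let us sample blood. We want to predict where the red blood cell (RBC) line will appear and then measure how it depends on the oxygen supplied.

Inhaled xenon resonates separately in gas, membrane tissue and RBCs. Each reported dissolved shift is its true position plus a shared reference error, e:

RBC shift = R + e

Membrane shift = M + e

Subtracting gives R − M, free of that error. Because M stays near 197 ppm, a changing separation reveals a real RBC response.

What determines R? The human calibration has it rising with saturation, which predicts almost no change across our settings. In pigs, however, R falls with oxygenation and seems to continue falling after saturation is complete. The mechanism is unproven, but we clearly need a predictor that still varies, namely arterial oxygen pressure (PaO₂).

Expect roughly a 2 ppm fall over roughly 200 mmHg. Dividing gives the slope of a planning line for 180 to 390 mmHg:

**R ≈ 208.8 − 0.01 × (PaO₂ − 180)**

At 300 mmHg, this predicts 207.6 ppm and a separation of 10.6 ppm. The procedure follows.

1. Plan with this line, allowing across the range for about 10 Hz of RBC broadening and a 20% higher RBC-to-membrane ratio.
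2. Isolate oxygen's effect by fixing inflation, randomizing the settings and postponing gadolinium. Wait about 20 minutes per setting, then measure PaO₂ just before scanning.
3. Fit in the time domain, using Lorentzians for gas and RBC and a Voigt line for membrane. Initialize from your averaged spectrum, because bounds around the human 218 ppm can miss the peak.
4. Report both shifts and their separation. The membrane should move only about 0.1 ppm, and equal movement points to e.
5. Regress shift on PaO₂, using the middle settings to test the curved alternative, a − b × ln(PaO₂).
6. When predicting PaO₂, keep linewidth and its interaction with shift only if they help in held-out pigs. Compare matching lobes, since both quantities vary regionally.

The coefficients are tentative until your own regression confirms them. They do not transfer to other species or diseased lungs, and regional oxygen maps remain unvalidated.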